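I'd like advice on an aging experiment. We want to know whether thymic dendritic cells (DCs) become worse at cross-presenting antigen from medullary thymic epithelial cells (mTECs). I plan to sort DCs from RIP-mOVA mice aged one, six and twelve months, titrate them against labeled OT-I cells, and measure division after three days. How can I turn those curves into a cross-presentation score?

Your choice of RIP-mOVA is what catches my eye. One expects ovalbumin (OVA) transcripts only in mature mTECs, yet conventional RT-qPCR finds them in several medullary antigen-presenting subsets in this line. They may be noncoding antisense transcripts, but if DCs make OVA, a falling score could reflect falling expression with no change in cross-presentation.

1. At each age, sort DCs and mature mTECs for Ova RT-qPCR. Include no-reverse-transcriptase and nontransgenic controls, and measure Epcam to judge epithelial carryover. Everything else depends on this result.
2. If controls are clean and only mature mTECs are positive, compare the DC numbers needed for equal OT-I division. This scores presentation of acquired OVA, without proving its source.
3. If DCs have more signal than carryover explains, try strand-specific RT-qPCR with a no-primer reverse transcription control, and locate sense RNA by in situ hybridization with cell markers. It remains to be seen whether these can settle the matter in RIP-mOVA.

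If sense expression stays possible, don't call the score cross-presentation. Provided secreted OVA fits your question, build the aging cohorts from RIP-OVAhi, where only mature mTECs give signal.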